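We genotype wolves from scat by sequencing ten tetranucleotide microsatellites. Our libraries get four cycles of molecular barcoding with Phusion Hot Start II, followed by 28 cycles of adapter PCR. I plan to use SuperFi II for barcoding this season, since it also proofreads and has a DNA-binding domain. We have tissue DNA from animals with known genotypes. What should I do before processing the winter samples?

Measure stutter with both enzymes first, because those shared features do not predict strand slippage. Barcode the same reference DNAs with each, keeping the adapter enzyme fixed. At every locus, divide reads one repeat short by all assigned reads, before and after barcode consensus. Provisionally expect about twice the stutter with SuperFi II, although your loci and lot may behave differently. Those four cycles can matter more than the adapter PCR, even in raw reads, and consensus preserves the relative gap. Keep Phusion unless your measurements support switching, and reset allele filters if you switch.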